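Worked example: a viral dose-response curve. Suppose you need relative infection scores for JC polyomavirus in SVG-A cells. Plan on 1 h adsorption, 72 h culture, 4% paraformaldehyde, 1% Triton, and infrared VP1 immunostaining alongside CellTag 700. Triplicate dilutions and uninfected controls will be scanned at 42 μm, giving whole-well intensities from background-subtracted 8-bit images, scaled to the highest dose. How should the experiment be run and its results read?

If this curve came out wrong despite clean uninfected wells and even CellTag staining, the likeliest hidden step would be image export. Clipping bright wells at 255 would flatten the top of the curve and, because you scale to the highest dose, inflate every lower score. That requires an appreciable share of the signal to be clipped, which is easy to avoid by using one linear intensity range for the plate and checking the brightest wells.

The other candidate is that whole-well intensity combines the number of infected cells with VP1 per cell. To mislead seriously, VP1 per cell would have to change substantially across dilutions. JC virus replicates slowly, so 72 hours captures mainly the first round of infection, with little spread or cell loss. At low to moderate doses, signal should therefore track infected cell number well. Resolving individual nuclei is unnecessary for a relative score, and 1% Triton after fixation gives antibodies access to nuclear VP1.

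Run it as planned. Adsorb the dilutions in equal volumes for an hour on evenly seeded cells, feed, and fix at 72 hours. Permeabilize, block, stain VP1 in the 800 nm channel alongside CellTag 700, and scan with fixed settings. Subtract the uninfected VP1 background, divide by each well's CellTag signal, and set the highest-dose mean to 100%. Expect scores to rise with dose, possibly levelling off at the top. A score of 50 means half the reference VP1 signal per unit of cell stain, rather than 50% of cells infected.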